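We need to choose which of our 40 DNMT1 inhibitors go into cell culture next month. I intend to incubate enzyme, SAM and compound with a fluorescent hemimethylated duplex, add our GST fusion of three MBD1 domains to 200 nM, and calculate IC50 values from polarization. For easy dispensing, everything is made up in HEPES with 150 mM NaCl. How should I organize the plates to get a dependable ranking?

First, move detection to 400 mM NaCl and 1.5 µM MBD1 fusion. At 150 mM, this reader binds substrate and product about equally, probably through nonspecific charge interactions, so inhibited and active wells would look alike.

Because salt inhibits DNMT1, run the reactions without NaCl, using 20–40 nM duplex. Then add an equal volume of 3 µM reader in 800 mM NaCl. This stops methylation, makes the reader selective and frees the probe from DNMT1, whose binding would inflate polarization. Keep the final buffer at 20 mM HEPES, pH 7.4, with 0.5 mM each of EDTA and DTT. Read after 10–15 minutes.

These conditions have a mixed record elsewhere, so verify that 0–100% product standards are linear before spending compounds. If separation is poor, titrate reader to several micromolar across 150 to at least 400 mM NaCl.

Put standards, vehicle controls and enzyme-free controls on every plate, and fit IC50 values from conversion. Before ranking, counter-screen each compound against an enzyme-free 1:1 substrate and product mixture to expose reader interference.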